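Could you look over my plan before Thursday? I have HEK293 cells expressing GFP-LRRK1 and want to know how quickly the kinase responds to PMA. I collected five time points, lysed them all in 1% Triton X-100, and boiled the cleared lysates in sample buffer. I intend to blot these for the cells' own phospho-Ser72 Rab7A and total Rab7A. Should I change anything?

A hasty verdict would wrongly reject these samples because of the Triton. That concern arises when LRRK1 is immunoprecipitated and then assayed: Triton gives normal recovery but low activity, while 0.3% CHAPS or 1% digitonin keeps activity nearer that of recombinant enzyme. You are measuring phosphorylation that happened in living cells, so the kinase need not work after lysis. The milder detergents would also extract only about half as much Rab7A. Run your blots as planned, divide phospho-Rab7A by total Rab7A, and compare the time points.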